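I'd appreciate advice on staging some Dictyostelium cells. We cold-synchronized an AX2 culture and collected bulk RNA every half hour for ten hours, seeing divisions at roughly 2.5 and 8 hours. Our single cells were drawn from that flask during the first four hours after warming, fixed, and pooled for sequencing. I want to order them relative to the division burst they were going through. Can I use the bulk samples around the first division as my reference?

Yes, use the 0–4 hour samples. Select genes that vary across them, standardize each gene within each dataset, and assign each cell to the time point with which it correlates best. Read those approximate positions against your cell counts.

The first cycle after cold shock misleads when it is used to define M/S genes for unperturbed cells, which calls for the lead-in to the second division. Your single cells come from the same flask and recovery period as the reference, so both share any effects of chilling. Go ahead as planned.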